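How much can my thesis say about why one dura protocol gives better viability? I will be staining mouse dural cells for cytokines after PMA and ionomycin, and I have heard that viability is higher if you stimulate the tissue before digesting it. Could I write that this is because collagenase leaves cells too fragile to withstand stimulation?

That overstates it. You could write, "Dural immune cell viability is substantially better after whole-tissue stimulation followed by digestion than after stimulation in suspension; the order is a likely, but not established, reason." Digestion stress is one possibility. Another is that later digestion and filtering remove dead cells, improving the percentage without adding survivors. To justify your protocol, process a few matched duras both ways in parallel, with shared reagents and counting beads. Use whole stimulation if the absolute live count rises and cytokine signal is at least as strong.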